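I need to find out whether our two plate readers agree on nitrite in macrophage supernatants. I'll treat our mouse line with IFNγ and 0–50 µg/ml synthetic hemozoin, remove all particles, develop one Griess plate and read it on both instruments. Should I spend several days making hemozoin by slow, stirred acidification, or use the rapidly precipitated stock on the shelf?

Two preparations of a solid can differ in potency at the same weight, probably because finer particles have more surface. The shelf stock may well be nanocrystalline, in which case the top dose should about triple IFNγ-induced nitric oxide, where parasite-sized crystals would double it. If I were estimating the activity of malaria pigment, I'd have to check size and compare with natural pigment, which can be stronger than synthetic.

But that error needs a conclusion that depends on the crystals' potency. Mine depends on two readings of the same wells. Any extra nitrite is there for both instruments, and can't make matching readers disagree.

I'll use the shelf stock. I'll include the usual nitrite standards, read the plate on each machine in quick succession, and compare the concentrations well by well.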